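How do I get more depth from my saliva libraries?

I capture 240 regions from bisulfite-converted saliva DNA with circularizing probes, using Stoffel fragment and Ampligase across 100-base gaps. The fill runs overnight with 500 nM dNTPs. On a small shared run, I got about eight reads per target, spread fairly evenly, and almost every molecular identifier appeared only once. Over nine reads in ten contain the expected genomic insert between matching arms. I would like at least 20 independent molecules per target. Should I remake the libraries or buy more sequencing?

Buy more sequencing of the libraries you have.

Remaking them would be worth considering if your reads were mostly empty circles or chimeras. That can happen with these enzymes on converted DNA, where higher dNTP concentrations sometimes reduce the share of real inserts. The response then is to try 5–50 nM for 16 hours near 50 °C. Labs report mixed results on this, so it should always be checked against one's own reads.

You have already made that check. Nearly all your reads carry the right insert, so competing products are not using up your run, and there is no reason to change your fill. The scarcity of repeated identifiers also shows that many captured molecules remain unread.

Going from eight to 20 requires 2.5 times the depth on average. Aim for four to five times your present total to allow for duplicates and weaker targets. Combine the runs, collapse reads by identifier, and count molecules per target before calling methylation. Top up again if needed while new identifiers are still appearing.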